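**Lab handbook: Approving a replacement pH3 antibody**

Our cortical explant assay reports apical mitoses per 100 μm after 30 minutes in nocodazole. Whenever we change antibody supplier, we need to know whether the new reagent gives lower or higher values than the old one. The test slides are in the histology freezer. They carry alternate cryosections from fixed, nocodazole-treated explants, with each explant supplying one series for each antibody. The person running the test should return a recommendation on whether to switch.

Most people would start by dividing positive cells by apical length and comparing the two stains, and that is the correct analysis here.

Extra work is needed when nocodazole-treated tissue is compared with vehicle. The drug can thin the wall and lengthen the apical surface about 1.2–1.3-fold, reducing density by roughly 20% through spreading alone. Treated values must then be multiplied by the measured expansion. Findings elsewhere are inconsistent, so check landmark-to-landmark lengths whenever you run that design. In this test, both antibodies see the same explants, fixed in the same shape, so spreading cannot create a difference between them.

1. **Set an acceptable difference beforehand.** Choose a margin smaller than the effects we normally want to detect, so that the decision has a practical basis.
2. **Pair neighboring sections.** Mitotic density varies across the cortex, and neighbors sample nearly the same region. Discard a pair if either section is torn or folded.
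3. **Stain both series in one session.** Shared buffers and handling keep day-to-day variation out of the comparison. Include a DNA stain to help identify mitotic figures.
4. **Code the slides and count by one rule.** Define how close to the ventricle a cell must lie, because borderline calls can otherwise favor one reagent.
5. **Trace the apical edge of each scored region.** Follow its curve, since a straight line underestimates length.
6. **Calculate density as 100 × count / traced length in μm.** Pool sections within each explant and antibody, because sections are not independent replicates. Apply no expansion factor.
7. **Compare within explants.** Report the mean paired difference and its confidence interval, as pairing removes variation between pieces of tissue.
8. **Recommend switching if the interval lies inside your margin.** A consistent offset can be read as a difference in staining. Record both lot numbers so that later users can trace the change.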